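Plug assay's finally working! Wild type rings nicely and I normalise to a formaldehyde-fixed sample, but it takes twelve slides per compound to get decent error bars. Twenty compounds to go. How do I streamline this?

I'd drop the fixed-cell normalisation and divide the density near each plug by the far-field density on the same slide. Fixed cells settle and stay roughly where loading left them, and can be almost absent beside the plug, probably because loading leaves a still layer of liquid that only swimmers cross quickly. Dividing by such low counts adds noise and inflates attraction. Try this on your existing images first, checking the fixed samples for that gap, and see how few slides give acceptable error bars. Use live, swimming cells with a buffer plug as your negative control.

Next, standardise the chambers with double-sided tape spacers, a fixed plug volume and cells harvested and loaded at consistent densities. Stagger slides by two minutes and photograph each once, at the time your rings are usually clearest. A macro can measure the same band on four sides of each plug, averaged as one replicate.

Then screen all twenty compounds at 1 mM, with pH matched, using one slide each on three separate days. With a buffer and a known attractant each day, that's 66 slides instead of 240. Retest negatives at 0.1 and 10 mM, and save full concentration series for the hits.

If the scatter persists, check where it arises. Variation between days calls for scaling to that day's positive control, while variation within a day points to casting or loading. If you need to rank similar attractants precisely, move those to a capillary assay in a 96-well format.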